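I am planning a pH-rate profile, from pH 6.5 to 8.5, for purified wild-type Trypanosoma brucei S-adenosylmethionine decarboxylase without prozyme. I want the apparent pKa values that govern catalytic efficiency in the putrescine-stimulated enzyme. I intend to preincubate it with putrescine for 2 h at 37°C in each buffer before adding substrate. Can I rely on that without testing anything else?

At pH 7.2 in the established buffer, yes. That treatment is reported to give full activity with putrescine and leave basal activity intact, whereas an immediate assay may read low. Use 20–40 µM enzyme in 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40, with and without 4 mM putrescine.

The rest of your range needs checking. Two hours might be too short at another pH, or long enough to damage the enzyme. Either would bend the profile and could pass for an ionization.

At both extremes, and in each new buffer, compare a brief warm-up with 1, 2 and 3 h at 37°C, with and without putrescine. Start short assays with substrate well below Km. Look for a plateau with putrescine and a steady rate without it, and cut the time wherever the basal rate falls.

Run pH 7.2 as planned, and let those time courses set the wait for the other points before you fit any pKa.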